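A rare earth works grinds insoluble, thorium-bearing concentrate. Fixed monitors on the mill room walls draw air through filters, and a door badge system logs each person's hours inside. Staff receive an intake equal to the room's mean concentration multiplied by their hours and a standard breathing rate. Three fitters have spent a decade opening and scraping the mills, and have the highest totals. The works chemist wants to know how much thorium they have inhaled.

The fitters disturb dust beside their faces, while the monitors sit on the walls. Write recorded intake as R = CtB, for concentration, time and assumed breathing rate. True intake is then

I = R × g × b / e,

where g is personal over room concentration, b is actual over assumed breathing rate, and e is collection and counting efficiency. For illustration, g = 2, b = 1.7/1.2 and e = 0.5 make I nearly 6R. Measure these factors using validated personal samplers, weighed filters and observed workloads.

Retained thorium provides an independent route. Lung burden is proportional to chronic intake, so Q = Im, where m is the burden predicted for 1 Bq/day. Therefore

I = (measured burden − background) / m.

Obtain m from current ICRP models using each fitter's service, Type S absorption, nose breathing and measured particle size. It is roughly 20 Bq after several years. Lung counting needs about 10–30 Bq, so use 24-hour urine ICP-MS with predicted excretion for smaller burdens.

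Repeat the measurements and vary the assumptions, since particle size and mouth breathing can shift I two- to threefold. Compare with R over the same decade, and investigate persistent disagreement before reassessing intake.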